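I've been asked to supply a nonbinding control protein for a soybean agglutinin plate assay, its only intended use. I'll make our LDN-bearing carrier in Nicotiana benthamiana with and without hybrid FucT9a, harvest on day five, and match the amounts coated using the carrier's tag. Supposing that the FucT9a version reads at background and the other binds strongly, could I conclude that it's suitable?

The obvious fear is an empty well, but the tag measurement covers that.

What gives me pause is interpreting a signal that can vanish in several ways, since assigning the whole loss to one inflates its share. This lectin loses its grip both when fucose masks GalNAc, giving LDN-F, and when GalNAc isn't there. FucT9a makes substantial fucosylated terminal GlcNAc and limited LDN-F, whereas FucTD and FucTE suppress binding with mostly LDN-F. A claim about composition would need spectra.

But I'm making no such claim. The protein's sole job is to go unrecognised by this lectin, which is exactly what I'll measure, and either structure serves. I'd call it suitable and hand it over as the nonbinding control.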